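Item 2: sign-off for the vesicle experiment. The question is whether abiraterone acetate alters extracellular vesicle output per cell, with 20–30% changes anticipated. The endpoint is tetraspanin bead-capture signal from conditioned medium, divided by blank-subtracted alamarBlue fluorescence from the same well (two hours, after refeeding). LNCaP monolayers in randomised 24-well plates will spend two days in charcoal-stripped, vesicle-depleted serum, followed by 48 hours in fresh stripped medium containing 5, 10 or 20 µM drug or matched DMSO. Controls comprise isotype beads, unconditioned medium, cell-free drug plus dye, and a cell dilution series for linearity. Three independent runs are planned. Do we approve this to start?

The endpoint is a ratio, so a 20–30% change can arise as easily in the denominator as in the numerator. If treatment lowered alamarBlue signal per cell by 20% and left secretion untouched, apparent output would rise by 25%, squarely within the anticipated range.

Several other explanations are already covered. Depleted serum and unconditioned medium deal with background vesicles, isotype beads with nonspecific capture, and randomisation and matched DMSO with position and solvent effects. Cell-free drug plus dye would expose direct chemical interference, and refeeding removes most of the extracellular drug before the read.

None of these establishes that a treated cell reduces resazurin at the same rate as a vehicle cell. The dilution series shows that fluorescence tracks number among cells in one metabolic state. Yet androgen signalling regulates LNCaP metabolism and cell size, and micromolar abiraterone can act on the androgen receptor as well as on steroid synthesis. Stripping the serum does not exclude such effects, or off-target stress at 20 µM, and two hours in fresh medium cannot be assumed to reverse 48 hours of adaptation. The size of any bias is unknown, but it could be dose-dependent and would recur in all three runs, looking just like a real result. It could equally conceal one.

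A direct count avoids that assumption and can be made in the same wells, so a separate validation study would save nothing. Timing matters because steroid-deprived LNCaP cells attach weakly and may be lost on refeeding. Counting also offers a chance to assess cell death, which could release tetraspanin-bearing material that the beads would capture.

Approve the experiment to start with the denominator changed to a direct cell count. Add Hoechst and a membrane-impermeant death stain as soon as the conditioned medium has been gently collected, image without washing, and divide bead signal by live nuclei. If a dose shows clearly more death than vehicle, report it as confounded by toxicity and base the secretion claim on the remaining doses.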